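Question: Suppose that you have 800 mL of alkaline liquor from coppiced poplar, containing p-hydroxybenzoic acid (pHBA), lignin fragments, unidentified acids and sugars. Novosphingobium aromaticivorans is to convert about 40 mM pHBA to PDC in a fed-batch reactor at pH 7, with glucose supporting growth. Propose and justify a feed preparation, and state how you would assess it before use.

Model answer: The substrate shares its acidity with some of the impurities. Isolating it by that property alone collects them too, and neutralization turns them all into salts that can inhibit cells.

This probably explains why oil from a pH 2 extraction can need about four ammonium ions per pHBA. Here that would mean 160 mM, probably enough to lower the PDC yield despite any extra aromatics.

I would instead extract twice with 800 mL of ethyl acetate at pH 5.5, checking recovery. I would back-extract with about twenty 200 mL portions of plain water, maintaining at least 500 mL of solvent, then concentrate to 75 mM pHBA and neutralize with ammonium hydroxide.

The test is the molar ratio of ammonium to pHBA, which should be about 1.1. Provisionally allowing another 0.6 for pH control gives 40 × 1.7 = 68 mM ammonium, below the roughly 100 mM at which conversion declines.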